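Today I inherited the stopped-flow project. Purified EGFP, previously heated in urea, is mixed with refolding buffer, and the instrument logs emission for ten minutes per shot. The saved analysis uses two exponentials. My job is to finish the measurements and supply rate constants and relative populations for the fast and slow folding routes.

Rapid mixing covers the beginning, but I need the tail too. Even without a chromophore reduction step, some 10–20% of recovery may come from immature EGFP maturing after it folds. At roughly 0.02 min⁻¹, its half-time is about 35 minutes. Ten-minute shots cannot resolve that, and two exponentials would probably absorb it into an underestimated slow folding rate.

I will extend recording to a little over three hours, using a cuvette if necessary, with native protein as a bleaching control. Then I will add a third rising exponential with a free rate, provided the data justify it.

Separately, I will denature this same variant with 5 mM dithionite, dilute it into aerated, dithionite-free buffer and fit a single reoxidation rate. If my third rate agrees, I will report that phase as maturation and divide each folding amplitude by the sum of the first two only. If it disagrees, aggregation or trapping needs investigating. Agreement is only circumstantial, so I will also see whether an oxygen-free run loses the tail.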